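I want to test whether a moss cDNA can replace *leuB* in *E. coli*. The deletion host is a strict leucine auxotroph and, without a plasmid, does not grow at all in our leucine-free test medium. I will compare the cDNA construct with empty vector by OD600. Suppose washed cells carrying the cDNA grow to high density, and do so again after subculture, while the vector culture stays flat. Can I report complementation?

Yes. An empty vector can mislead when it promotes lysis in a prophage-carrying host, because an irrelevant insert may ease the lysis and look like a rescue. That requires a host able to grow on the test medium in the first place. Yours cannot grow there even without a plasmid, and sparing cells from lysis supplies no leucine.

Run your comparison with independent transformants, including leucine-supplemented cultures to show that both strains are viable. If only the cDNA supports sustained growth without leucine, report that it complements the deletion.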